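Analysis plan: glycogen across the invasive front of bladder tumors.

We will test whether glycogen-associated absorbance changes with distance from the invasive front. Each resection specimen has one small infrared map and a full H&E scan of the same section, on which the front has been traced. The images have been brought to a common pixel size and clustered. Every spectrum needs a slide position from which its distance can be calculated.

Maps will be positioned by maximizing restricted mutual information. Ordinary mutual information (MI) credits tissue paired with glass, even with background labeled separately, so glass-rich windows can win and corrupt every distance.

We will identify background from uncorrected integrated absorbance and from near-white scan pixels, retain it in MI, and score

MI + m·log(1−α) + b·log(1 + αm/b).

Here b and m are the pixel fractions that are background in both images and in exactly one, respectively. We will set α = 0.25, keep one logarithm base, and omit the final term at b = 0. Tissue correspondences stay unconstrained, while tissue–background pairings are softly penalized. Overlays will be inspected before distances are measured.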